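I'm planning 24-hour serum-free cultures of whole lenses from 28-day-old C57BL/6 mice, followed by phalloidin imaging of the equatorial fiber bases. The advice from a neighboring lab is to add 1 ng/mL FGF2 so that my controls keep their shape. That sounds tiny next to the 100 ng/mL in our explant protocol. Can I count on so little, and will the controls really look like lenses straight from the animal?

Yes, you can count on it to keep the youngest fibers near normal. Without it, a day of serum-free culture makes equatorial fibers lose their hexagonal bases and grow extra protrusions. At 1 ng/mL, FGF2 suppresses those protrusions and supports elongation. It may work by lowering Rac activity, but that explanation is unsettled.

The controls won't match fresh tissue everywhere, because the same dose also suppresses the protrusions that slightly older fibers normally carry. Going to 5–25 ng/mL suppresses protrusions further and packs the tips more tightly. Your explant dose is meant to differentiate epithelial cells, and borrowing it risks distorting these controls.

Make up M199 with 0.1% BSA and 1 ng/mL FGF2. Transfer the intact lenses into it after dissection and culture them for 24 hours. If you include a treatment, give the controls the same solvent. Should that treatment be meant to reduce protrusions, also run drug and vehicle groups without FGF2, so that the growth factor cannot hide the effect.

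Fix a few lenses from mice of the same age immediately after dissection. Stain them with phalloidin in the same batch as your cultured controls and image them under the same settings.

Then find the equatorial fulcrum and compare two zones. In fresh lenses, the fibers still anchored there have smooth hexagonal bases. The fibers that have just detached are where posterior lamellipodia begin, so protrusions in that zone are no sign of a failed culture.

If you see spikes among the hexagons, the first things to try are a fresh FGF2 stock or a higher dose. If your question requires the normal lamellipodia and they have gone, try a lower dose. If the hexagons are smooth and those young fibers are what you're measuring, stay at 1 ng/mL and run the experiment.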